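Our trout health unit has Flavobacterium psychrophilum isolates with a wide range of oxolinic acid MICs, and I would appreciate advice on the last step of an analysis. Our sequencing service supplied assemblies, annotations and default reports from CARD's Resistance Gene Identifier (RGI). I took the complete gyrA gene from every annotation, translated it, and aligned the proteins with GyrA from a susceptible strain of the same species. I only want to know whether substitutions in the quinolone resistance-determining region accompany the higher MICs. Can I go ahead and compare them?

Your alignment already contains what this question needs. The species does bring a caution to mind, because RGI's bitscore cutoffs can hide real acquired genes in it. Even a full-length floR with 99% protein identity can be classed as Loose and left out of the default report. Anyone calling such a gene absent should first include Loose hits, check identity and coverage, and run a second tool.

You took gyrA directly from every annotation, though, so no RGI cutoff decided which sequences you saw. Rerunning it would add nothing to this comparison.

1. Check that the region aligns cleanly and has no ambiguous residues.
2. Record each isolate's differences from the susceptible strain, stating whether you use native or Escherichia coli numbering.
3. Group the isolates by substitution and plot their MICs on a log2 scale.
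4. Report each group's size, median and range, and note any exceptions.

Describe any pattern as an association, since closely related isolates share many other differences that could also affect their MICs.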